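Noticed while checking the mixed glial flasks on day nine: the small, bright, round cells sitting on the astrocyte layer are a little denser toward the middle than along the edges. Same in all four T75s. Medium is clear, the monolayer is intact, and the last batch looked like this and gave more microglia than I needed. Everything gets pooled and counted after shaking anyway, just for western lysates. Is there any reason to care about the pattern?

No, that pattern is harmless. Those cells look like microglia from your description, and because they attach loosely, gentle movement of the medium tends to collect them toward the middle. Slightly uneven seeding does the same.

With clear medium, an intact monolayer and a good yield from a similar batch, there is nothing to fix, and pooling removes any effect of position. Shake on your usual schedule.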